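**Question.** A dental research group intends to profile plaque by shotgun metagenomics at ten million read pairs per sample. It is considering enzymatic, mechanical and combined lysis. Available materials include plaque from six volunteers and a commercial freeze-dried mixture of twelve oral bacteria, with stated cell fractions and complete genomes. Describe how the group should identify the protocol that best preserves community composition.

**Model answer.** The group has several procedures to assess and a single source of supposed truth. Any disagreement between the two has at least two possible origins, and one reference cannot separate them. Blaming the procedure by default favours whichever one best compensates for the reference's peculiarities.

If the oral mixture yields too much DNA from one member, for instance, a protocol that extracts that member poorly will seem accurate, and may then undercount it in plaque. Whether this mixture does so is unknown. There is reason to check, because in 16S work ATCC's 20-strain whole-cell product can show an unexplained rise in *Bacillus* from a nominal 6% to over 30%, with otherwise satisfactory methods.

Since a mock may depart from its specification for reasons confined to that product, the group should obtain a second from an unrelated supplier. Each protocol should be applied to both at least in duplicate, and to blanks and homogenised, split plaque from three or more separate volunteers. A matching DNA standard checks the later steps. Expected shotgun read shares should be weighted by genome length.

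Failure of everything calls for examining shared steps. Where all protocols recover one mock but produce the same severe distortion in the other, the distorted mock should be reported, and the protocols ranked without it.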